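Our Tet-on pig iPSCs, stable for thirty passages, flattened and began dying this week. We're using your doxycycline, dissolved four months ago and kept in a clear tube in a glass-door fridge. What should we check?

Degraded doxycycline is the likeliest cause. It is light sensitive, and refrigerated solutions are best used within a week or two. Pig iPSCs often flatten and die when transgene expression falls.

1. Replace the stock today. Dissolve doxycycline hyclate powder at 1 to 2 mg/mL in water, filter sterilise, and freeze single-use aliquots in the dark at −20 °C. Feed daily with fresh medium at your usual dose, commonly 2 µg/mL.
2. Compare old and fresh stock in sister wells. Recovery of reporter signal or transgene RNA within 24 to 48 hours with only the fresh stock confirms the cause. Morphology takes several days longer. Browning suggests degradation, but normal colour does not prove potency.
3. If both wells struggle, check for recent changes in growth factors, medium, serum or feeders, and substitute proven lots. Verify incubator temperature and CO2 too.
4. Test for mycoplasma, which can cause decline without cloudy medium.

Avoid splitting hard while they recover. Once compact colonies return, pick them onto fresh feeders or matrix with 10 µM Y-27632 for a day.

If there is little recovery within a week, thaw an earlier vial into medium with fresh doxycycline. If only the thawed cells induce, suspect silencing of rtTA or the transgenes in the current culture. Karyotype rescued cells before banking, because a crash can select abnormal survivors.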